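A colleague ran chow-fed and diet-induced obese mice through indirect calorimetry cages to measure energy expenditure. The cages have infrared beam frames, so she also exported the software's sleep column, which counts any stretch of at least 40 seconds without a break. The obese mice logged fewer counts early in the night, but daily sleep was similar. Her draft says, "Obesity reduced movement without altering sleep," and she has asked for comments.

The claim about movement can stay, but the claim about sleep should go. The sleep column is calculated from beam breaks, and that conversion can erase the extra one to two hours of daily sleep that EEG detects in obese mice. Exporting again at 20, 30 or 50 seconds will not help, because those settings also fail to match EEG. Wider bodies may trip beams with smaller movements, although that explanation is untested.

She should total each mouse's counts by light phase and in two-hour bins, then compare the groups. A defensible sentence would be, "Obese mice showed less locomotor activity early in the dark phase; these data cannot establish whether sleep differed." Lower counts do not prove extra sleep either, since diet can affect the two separately.

If the paper needs a sleep result, she must record EEG/EMG. She should follow body weight during recording, because tethers combined with sparse bedding and no nesting material can prevent normal high-fat weight gain.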